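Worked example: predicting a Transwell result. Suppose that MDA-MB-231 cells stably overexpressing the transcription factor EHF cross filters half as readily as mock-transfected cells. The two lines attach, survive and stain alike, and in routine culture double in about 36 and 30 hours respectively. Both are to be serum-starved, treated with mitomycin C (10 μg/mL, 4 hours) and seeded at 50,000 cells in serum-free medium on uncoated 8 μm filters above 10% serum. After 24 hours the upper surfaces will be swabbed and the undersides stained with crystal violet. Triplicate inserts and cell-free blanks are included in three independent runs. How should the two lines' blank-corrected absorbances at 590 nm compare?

Crystal violet absorbance reflects the cell material left on the underside, so it counts both cells that crossed and any daughters they produced. Your blanks remove dye held by the filter, and the lines attach, survive and stain alike, which leaves unequal growth as the main alternative source of a difference.

Suppose the mitomycin C failed completely and both lines grew at their routine rates for all 24 hours. Mock cells would increase about 1.74-fold and EHF cells about 1.59-fold. With no migration difference, the EHF signal would then be about 91% of mock, nowhere near half. With your stated migration difference, it would move from 0.50 to about 0.46. To produce a twofold gap through growth alone, the mock cells would need a whole extra doubling during the assay. In practice, serum starvation and four hours of mitomycin C at 10 μg/mL should suppress most division, making even that small bias an overestimate.

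Cells left on the upper surface would add signal and could narrow the gap, and cell-free blanks would not correct for them. They would have to be a substantial share of the stained cells to matter, though, and thorough swabbing normally leaves only a few at the rim.

You should expect the EHF line's blank-corrected absorbance at 590 nm to be about half that of the mock line, a ratio near 0.5 within the reader's linear range. That difference can fairly be attributed to reduced migration.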